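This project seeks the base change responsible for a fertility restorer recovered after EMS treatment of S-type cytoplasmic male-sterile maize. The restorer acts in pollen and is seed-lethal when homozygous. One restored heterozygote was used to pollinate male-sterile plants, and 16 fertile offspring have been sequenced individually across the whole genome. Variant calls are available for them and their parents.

Candidate selection. We will retain paternal variants found in at least 14 of the 16 offspring. This cross selects any restored pollen, and mutations at many loci restore it, so a fertile offspring may truly lack our variant. Extra coverage would not change that.

Basis of the cutoff. At an assumed exception rate of 5%, demanding all 16 loses the causal variant with probability 1 − 0.95^16, or 56%. Two absences is the smallest allowance giving over 95% binomial retention, and it admits about 0.2% of unlinked variants heterozygous only in the father. The true rate is uncertain, so we will revise it while genotyping larger families.

Exceptions. Near misses will stay listed alongside perfect matches. Each noncarrier will be genotyped again and crossed with a CMS-S plant heterozygous for the original restorer. Normal kernels indicate a different restorer and leave the candidate standing. About half defective kernels indicate allelism and count against it.

Confirmation. We will separate linked variants by recombination, then seek independent alleles that restore fertility and fail to complement the seed defect.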